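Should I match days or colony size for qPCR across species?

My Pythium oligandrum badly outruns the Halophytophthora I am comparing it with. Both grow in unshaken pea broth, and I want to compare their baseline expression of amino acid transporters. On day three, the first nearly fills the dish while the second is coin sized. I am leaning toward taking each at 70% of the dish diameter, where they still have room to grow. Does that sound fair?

Match them on how much free amino acid is left in the broth, and use size only to plan your week. Your target is 49% of the area. Shallow oomycete cultures can be down to half their amino acids at 20%, and a quick Pythium can finish the remainder in about a day. You would see no warning in the growth, because mats go on adding mass, and sugar may still be present. Letting both run equally low will not help either, as species react differently to running out.

Keep the broth batch and depth constant, and freeze some unused broth. For each organism, collect liquid at several coverages from 10% to 80%. Remove hyphae and protein, then run ninhydrin against glycine standards. It also detects ammonium, so use an amino acid analyzer if you can. Divide spent by unused, and pick sizes leaving similar amounts, around half or more. Check each real dish too.

Try 45% of the diameter first. That guide comes from rye broth, so your pea broth pilot has the final say.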